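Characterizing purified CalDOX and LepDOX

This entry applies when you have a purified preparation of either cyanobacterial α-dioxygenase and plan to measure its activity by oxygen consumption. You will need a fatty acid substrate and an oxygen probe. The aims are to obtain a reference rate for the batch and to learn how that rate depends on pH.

1. Run routine assays in 0.1 M Tris–HCl at pH 7. Both enzymes are much less active in 0.1 M phosphate than in Tris or acetate of the same pH.
2. Keep universal mixtures out of pH profiles. Davies buffer, although intended to remove buffer effects, turns near-maximal activity across pH 6–9 into a weak signal confined to pH 7.
3. Build the profile from 0.1 M sodium acetate (pH 4–6), Tris–HCl (pH 7–9) and glycine–NaOH (pH 9–10), because these preserve the plateau. Verify each reaction's pH and plot each buffer separately.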